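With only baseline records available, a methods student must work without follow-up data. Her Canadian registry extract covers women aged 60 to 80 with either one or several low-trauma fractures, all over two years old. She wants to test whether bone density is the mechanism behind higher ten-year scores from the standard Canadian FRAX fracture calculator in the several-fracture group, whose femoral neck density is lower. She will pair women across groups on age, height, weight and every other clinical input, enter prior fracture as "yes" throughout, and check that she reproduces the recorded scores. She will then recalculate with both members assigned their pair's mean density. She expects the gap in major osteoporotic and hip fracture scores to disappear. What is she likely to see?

It helps to start with what the calculator can see. Standard FRAX takes age, sex, height, weight, a set of clinical answers and femoral neck density, and returns the same probabilities whenever those inputs are the same. Prior fracture is a yes-or-no entry, so one fracture and several fractures look identical to it.

If density accounts for the score gap within her pairs, giving both women the same density should remove it. For her expectation to fail, something else would have to reach the score. Fracture number, site and recency can affect real risk, but the standard calculator has no fields for them. Adjustments made through FRAXplus or by a clinician could enter a recorded score, but her check that she can reproduce those scores would expose them, as it would a wrong country model or density conversion. Canadian rules that classify women with multiple fractures as high risk change the category assigned, while leaving the calculated probability alone.

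The nonlinear relation between density and risk doesn't preserve a gap either. The score at the pair's mean density need not equal the mean of their original scores, but both women still receive the same new score. Any slight mismatch in age or body size could leave a small residual, and exact matches leave none beyond rounding.

Could the gap vanish even if density were not responsible for it? Within exactly matched pairs it could not, because density is the only input that differs. That makes the result a matter of arithmetic, and the informative quantity is how large the paired gap was before recalculation. The gap would also vanish if density explained little of these women's actual excess fracture risk, but her question concerns the calculator's scores, so she needs no follow-up data to answer it.

She should see the gap disappear for both major osteoporotic and hip fracture scores, exactly so wherever the matching is exact. She can go ahead as planned and conclude that density accounts for the difference in FRAX scores between these otherwise matched women.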